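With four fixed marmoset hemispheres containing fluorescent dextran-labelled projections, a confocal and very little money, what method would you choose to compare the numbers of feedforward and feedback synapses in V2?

I'd count dextran-labelled boutons by systematic random sampling on the confocal, then immunostain a subset to estimate what fraction are synaptic. This assumes the pathways are distinguishable by colour or hemisphere.

Cut 40 to 50 µm sections and take about every sixth through the labelled V2 field. Collect stacks at 60x or 63x oil with 0.3 µm steps, and count blind in Fiji using optical fractionator rules, aiming for 200 to 300 boutons per pathway per hemisphere. Sample all layers, since V1 input favours layer 4 and lower 3, while feedback favours layer 1 and the deep layers.

On two or three sections per case, stain for Homer1, plus Bassoon if channels allow, and correct each pathway by its own fraction of boutons with partners. Swellings can lack synapses and synapses can lie between swellings, so also score the shafts and divide by the fraction of synaptic sites that fall on boutons. These errors vary and may be small in marmoset V2, so check both in each pathway. Pilot the antibodies first, and rotate one channel to estimate chance contacts. Imaging an empty channel helps identify lipofuscin.

Totals depend heavily on injection size and uptake, so also report boutons per axon length and laminar proportions, with animal as the replicate. Check for retrogradely filled cells, whose collaterals can contaminate counts.

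If the dextran is faint, amplify with an antibody against its fluorophore. If synaptic staining fails even after citrate retrieval, report raw bouton counts and show how the comparison shifts over a stated range of both errors. Electron microscopy is better if a collaborator can validate a small sample.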